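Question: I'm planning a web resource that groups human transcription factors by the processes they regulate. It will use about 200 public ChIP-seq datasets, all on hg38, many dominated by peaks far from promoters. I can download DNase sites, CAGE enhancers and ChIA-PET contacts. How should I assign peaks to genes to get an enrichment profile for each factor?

Best answer: Your best evidence will exist for only some of the items you need to classify. In that position it's tempting to make evidence a condition of inclusion, but then holes in current knowledge turn into apparent negative results.

A factor that binds mostly uncatalogued enhancers would get a nearly empty profile, and might be grouped with others that are merely as poorly covered.

So don't drop unlinked peaks. Assign those within 5 kb of a start site to the nearest gene, use pooled enhancer-gene links for the distal peaks that have them, and default to the nearest start site for the rest. Without that default, links don't outperform plain proximity for enrichment. Don't try to gain coverage by growing enhancers to 1 kb, which backfires far more often than it pays. Keep the downloaded boundaries, and run Poly-Enrich on the resulting genome-wide map.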